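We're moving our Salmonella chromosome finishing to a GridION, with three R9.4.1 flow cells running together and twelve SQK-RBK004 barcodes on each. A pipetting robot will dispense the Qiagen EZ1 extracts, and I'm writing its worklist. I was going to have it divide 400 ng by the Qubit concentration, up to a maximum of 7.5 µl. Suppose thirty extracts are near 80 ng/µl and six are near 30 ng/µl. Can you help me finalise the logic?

Replace that division with a fixed transfer. Your formula would dispense 5 to 7.5 µl, and EZ1 eluate inhibits rapid library preparation once you pass 2 µl. The figure is a practical one from bench work, without a documented comparison behind it. It applies equally with a robot and a GridION, because the trouble arises in the library reaction.

Have the worklist calculate the mass in 2 µl and flag only wells that fall well short of 125 ng, an amount that can close a Salmonella chromosome without purification. Your thirty stronger samples give 160 ng and pass. The other six give 60 ng, which is in untested territory.

Take those six through 1× AMPure beads: flick, wash as directed, air-dry for at most 20 minutes, and elute in 20 µl of water. Enter fresh Qubit readings for them.

Then program two transfers: up to 400 ng in 7.5 µl for the six cleaned wells, and 2 µl of eluate plus 5.5 µl of water for the other thirty. Run each flow cell for 48 hours.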